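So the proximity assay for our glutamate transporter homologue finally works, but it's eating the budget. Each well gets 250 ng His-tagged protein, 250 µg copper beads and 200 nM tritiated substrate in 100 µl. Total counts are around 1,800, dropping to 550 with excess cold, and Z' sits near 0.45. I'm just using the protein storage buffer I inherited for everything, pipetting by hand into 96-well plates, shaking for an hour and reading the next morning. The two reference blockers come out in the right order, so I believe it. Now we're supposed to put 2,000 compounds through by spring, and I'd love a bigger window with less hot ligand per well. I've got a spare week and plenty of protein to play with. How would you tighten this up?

I'd start with the buffer, especially sodium. Substrate binding in this family is usually strongly sodium-coupled, so more sodium should fill the sites with much less label. Try 100, 300 and 500 mM NaCl in 20 mM HEPES, pH 7.5, with your usual detergent. Check the inherited recipe for glutamate or aspartate, which compete, and imidazole, EDTA or DTT, which interfere with copper capture. If it has millimolar TCEP, try a few wells without it at the same pH, since this tricarboxylate can inhibit a dicarboxylate transporter, though it may not affect your family.

Next, try 25, 50, 100 and 200 nM label, each with and without excess cold. Background should fall roughly in proportion, while specific counts hold until you approach the Kd or run short of ligand. You already have roughly 50 nM sites, assuming a 50 kDa subunit, so extra protein could deplete the label and blunt inhibition.

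Then cross 60, 125 and 250 ng protein with 60, 125 and 250 µg beads, and take the cheapest combination giving Z' above 0.6. Include protein-free wells. If they stay high, try 0.1% BSA or another bead type.

Finish with a full control plate at your screening DMSO concentration, read at two hours and overnight. Premix protein and beads and keep them suspended while dispensing with a repeater, because settling easily spoils Z'. Recheck both blockers before committing, since tighter substrate binding can hide weak competitors, and back off the sodium if their IC50s climb much.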